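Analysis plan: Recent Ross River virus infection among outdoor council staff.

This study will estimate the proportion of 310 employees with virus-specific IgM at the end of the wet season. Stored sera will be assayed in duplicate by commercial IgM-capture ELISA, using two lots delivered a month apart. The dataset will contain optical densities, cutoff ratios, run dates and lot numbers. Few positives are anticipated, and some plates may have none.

Negative results will enter the analysis only if an independently confirmed, weakly positive Ross River IgM serum reads positive in the same run. This serum and a known negative will accompany every run of both lots.

Manufacturer criteria alone are insufficient because positive and cutoff controls can be surrogates, such as biotinylated IgM, which produce signal despite failed antigen or detection antibody. An assay detecting nothing would then resemble an uninfected workforce.

Runs lacking this evidence will be classed as unverified and repeated with working reagents before prevalence is computed.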